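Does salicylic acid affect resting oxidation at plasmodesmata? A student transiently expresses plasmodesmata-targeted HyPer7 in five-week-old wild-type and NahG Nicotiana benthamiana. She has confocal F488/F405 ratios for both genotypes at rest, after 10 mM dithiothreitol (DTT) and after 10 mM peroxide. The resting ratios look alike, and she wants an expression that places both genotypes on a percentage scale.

NahG depletes salicylic acid, and in such leaves DTT can oxidise HyPer7. The ratio R rises with oxidation, giving the index 100 × (R − Rmin)/(Rmax − Rmin). If DTT inflates Rmin by d, the numerator loses proportionally more than the denominator, so oxidation is understated and turns negative once d exceeds R − Rmin. Therefore, require DTT to lower R against mock at three minutes in each genotype. Otherwise, use plasmodesmata-targeted ascorbate peroxidase alone, verified against an enzyme-free control. Failing that, label and use wild-type endpoints throughout, provided maxima agree.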